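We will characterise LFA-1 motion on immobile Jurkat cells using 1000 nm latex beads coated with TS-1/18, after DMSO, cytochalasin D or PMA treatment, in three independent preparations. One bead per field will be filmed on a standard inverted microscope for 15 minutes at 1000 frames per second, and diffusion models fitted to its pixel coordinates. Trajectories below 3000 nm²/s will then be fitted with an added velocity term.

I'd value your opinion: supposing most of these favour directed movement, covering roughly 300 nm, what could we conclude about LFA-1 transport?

The obvious reading is that slowly diffusing LFA-1 is attached to the cytoskeleton and actively transported. However, 300 nm in 15 minutes is only about 20 nm per minute, and an ordinary microscope can easily drift that much through thermal changes or stage creep. Pixel coordinates include this motion, and with one bead per field there is no stationary reference to subtract. Immobile cells still move with the coverslip, and a high frame rate does not help. Drift would also be most apparent in the least mobile beads, exactly those selected for the velocity fit, and could recur in all three preparations. Even a drug effect would be ambiguous, since changing diffusion or confinement changes how readily drift is detected.

Include beads fixed to the coverslip in each field, subtract their motion and refit. Residual directed movement that is lost with cytochalasin D would support actin-dependent transport. As designed, the result cannot distinguish LFA-1 transport from drift.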